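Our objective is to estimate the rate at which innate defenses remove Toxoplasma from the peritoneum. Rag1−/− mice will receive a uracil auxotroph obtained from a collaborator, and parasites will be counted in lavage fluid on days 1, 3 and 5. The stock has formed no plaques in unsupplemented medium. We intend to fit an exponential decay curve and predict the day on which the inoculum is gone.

The fitted slope represents removal minus replication, so it measures clearance only if division is negligible. Absence of plaques cannot establish this, since trace uracil can sustain an unreverted auxotroph.

We will first compare the stock with cps1-1, which these mice reportedly tolerate. Filtered, twice-washed tachyzoites will infect fibroblasts for one hour without uracil at a multiplicity of 0.1. Rinsed duplicate cultures will receive zero or 0.25 to 512 µM uracil in twofold steps. In each of three experiments, we will average parasite counts over 50 random vacuoles per culture at 32 hours. If growth exceeds the zero control at low micromolar concentrations, or far below the reference, we will use cps1-1 instead.

Because no safe threshold is established, a pilot at the actual dose will run for at least four weeks, with wild-type controls, humane endpoints and serum IFN-γ, IL-12 and IL-10 measurements. Counts will include infected cells and continue through day 12, as stopping at day 5 could miss expansion. Isolates will be retested with and without uracil. Decay will be extrapolated only if these checks support non-replication.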